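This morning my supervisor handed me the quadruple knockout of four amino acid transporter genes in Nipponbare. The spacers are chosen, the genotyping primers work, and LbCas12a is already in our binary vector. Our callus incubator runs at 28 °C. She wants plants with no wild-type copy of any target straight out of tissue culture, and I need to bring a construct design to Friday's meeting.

My first thought is a short repeat-spacer array, since the enzyme releases its own guides. But being processable does not make an array efficient in regenerated rice. Even with a separate strong promoter and ribozymes at both ends, it could leave most of my lines incomplete. What about wrapping each guide in ribozymes and attaching them to the nuclease transcript? That falls short too. The reason is unsettled, so I should choose the whole architecture that is known to work.

I will propose two strong Pol II cassettes, one for LbCas12a and one, using maize ubiquitin, for four hammerhead-crRNA-HDV units linked by Golden Gate. I will avoid a single U6 promoter for this long transcript.

The expectation of almost complete biallelic editing rests on few guide sets at 32 °C. We culture cooler, and other groups' results vary, so I will sequence all targets in at least 30 independent lines. I will separate wild-type, monoallelic, chimeric and biallelic calls and report the fraction biallelic everywhere. If one site lags, I will suspect its spacer before its position.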